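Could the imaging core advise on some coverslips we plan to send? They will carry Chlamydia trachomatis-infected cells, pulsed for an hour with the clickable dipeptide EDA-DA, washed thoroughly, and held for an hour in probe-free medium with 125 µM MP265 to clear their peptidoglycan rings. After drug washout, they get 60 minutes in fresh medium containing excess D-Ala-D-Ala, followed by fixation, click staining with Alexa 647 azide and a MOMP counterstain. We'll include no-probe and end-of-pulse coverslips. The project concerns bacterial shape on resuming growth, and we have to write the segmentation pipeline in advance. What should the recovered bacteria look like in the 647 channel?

The simple expectation is that the labeled rings disappear in MP265 and are rebuilt from unlabeled D-Ala-D-Ala, leaving dark bacteria. That requires clearing the rings to clear the usable label too.

Chlamydia makes only a narrow band of peptidoglycan, plausibly containing thousands to tens of thousands of subunits. A reticulate body 1 µm across holds about half a femtoliter, so even 100 µM of soluble precursor would amount to 30,000 molecules, roughly a ring's worth or more. If the pulse is near millimolar, the host cell could also take up hundreds of millions of probe molecules, and retaining just one percent would leave a substantial reservoir. Washing the coverslip cannot be assumed to empty either compartment.

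MP265 inhibits MreB and ring assembly, but does not directly stop cytoplasmic precursor synthesis. During that hour, with no competitor added, labeled precursors could persist or accumulate. The later D-Ala-D-Ala will compete with free EDA-DA, but should not readily displace probe already built into nucleotide precursors or lipid II. The first peptidoglycan made after washout is therefore likely to be labeled. Continued turnover will dilute it, and since rings can clear within an hour, the brightness remaining at 60 minutes is the least certain part. Nonspecific click staining is a smaller concern, covered by the no-probe coverslips.

With moderate confidence, the recovered bacteria should show renewed 647 signal as puncta, arcs or thin rings, probably dimmer than at the end of the pulse, with some cells dark. That signal will not trace the cell outline. The pipeline should segment shape from MOMP and measure 647 as an optional feature within each mask. One extra coverslip fixed at the end of MP265 treatment would distinguish rebuilt rings from rings that never cleared.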